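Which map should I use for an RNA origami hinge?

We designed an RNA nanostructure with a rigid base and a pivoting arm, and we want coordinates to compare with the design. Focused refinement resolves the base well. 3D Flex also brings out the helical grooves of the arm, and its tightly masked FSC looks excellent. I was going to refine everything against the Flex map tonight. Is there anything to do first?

A model refined tonight could have nucleotides fitted to noise. Both Flex halves depend on the same deformation model, and a tight mask can conceal spurious agreement in the solvent. Plot the FSC of the unfiltered halves with no mask, through Nyquist, for both reconstructions. If only Flex plateaus above zero or rebounds at high frequency, note where that begins. Low-pass its map to the arm's local resolution, which must be clearly coarser, and use it solely for restrained fitting of the arm. Then refine the whole RNA against the focused map, keeping reference restraints.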